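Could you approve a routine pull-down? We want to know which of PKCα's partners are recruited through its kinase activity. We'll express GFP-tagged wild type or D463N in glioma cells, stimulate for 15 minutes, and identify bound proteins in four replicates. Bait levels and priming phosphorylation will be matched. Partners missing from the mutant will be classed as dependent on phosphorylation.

Your classification assumes that a single substitution has a single consequence. Parts of a protein are coupled, so disabling one often disturbs another. Pharmacologists meet this with BRAF: a mutation meant to stop the protein pairing also loosens its grip on some inhibitors, making their effects look more dependent on pairing than they may be.

For you, a partner that simply recognises PKCα's shape could vanish from the mutant sample, lengthening your list of interactions that supposedly need phosphorylation.

Add D463H before you run it. D463N can be primed and still abnormal, binding ATP over 1,000-fold more weakly than wild type. D463H is just as inactive, loses only about 100-fold, and can mimic or exaggerate wild type in cells. Not every lab sees the same contrast, so check yours. Measure affinity by thermophoresis, with 50–100 nM labelled protein, 10 mM MgCl₂ and twofold ATP dilutions from millimolar levels. Then pull down all three baits, keeping as candidates only the partners lost from both mutants.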